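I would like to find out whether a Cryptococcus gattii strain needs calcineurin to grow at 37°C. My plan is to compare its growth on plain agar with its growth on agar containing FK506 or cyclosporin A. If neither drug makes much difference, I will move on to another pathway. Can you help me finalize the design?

Growth on a drug plate reflects both what the drug does and what the cell needs. In at least one tolerant C. gattii strain, calcineurin deletion impairs growth at 37°C more than FK506 or, less clearly, cyclosporin A. Its mutants outgrow those of sensitive strains on agar but lose that lead in liquid.

Make two independent catalytic subunit deletions in your strain and in a sensitive control. Compare them with their parents at 24°C and 37°C, on agar and in shaken broth. Keep calcineurin on your list until you have both results.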